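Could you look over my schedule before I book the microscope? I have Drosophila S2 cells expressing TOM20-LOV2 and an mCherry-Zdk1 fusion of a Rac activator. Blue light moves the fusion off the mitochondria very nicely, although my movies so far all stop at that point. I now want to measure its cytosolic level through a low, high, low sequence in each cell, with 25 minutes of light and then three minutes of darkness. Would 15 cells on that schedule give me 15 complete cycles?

Pilot the return first. LOV2 resets within tens of seconds, but recapture also needs accessible anchors and mobile cargo. Plain TOM20-LOV2 tends to aggregate, so cytosolic signal can stay high after excellent release. The evidence is limited to GEF-H1 in one human cell line, and your system may differ.

1. Use the dimmest light that gives full release for your 25 minutes. Lower it in three steps over 10 minutes, then allow 33 minutes of darkness.
2. Measure minimum epifluorescence away from dense mitochondria and the nucleus, and correct for bleaching.
3. For each cell, calculate R = (F_lit − F_end)/(F_lit − F_base) from the fully released, final and initial signals. Look for values near 1, restored mitochondrial localization and no aggregates.
4. If recapture is complete, keep your anchor. Otherwise, insert moxBFP, flanked by coiled-coil linkers, between TOM20 and LOV2. Image moxBFP last, since exciting it activates LOV2.

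Even with that redesign, budget for losing about half the cells. Record at least 30 to get 15 cycles, and report how many failed.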